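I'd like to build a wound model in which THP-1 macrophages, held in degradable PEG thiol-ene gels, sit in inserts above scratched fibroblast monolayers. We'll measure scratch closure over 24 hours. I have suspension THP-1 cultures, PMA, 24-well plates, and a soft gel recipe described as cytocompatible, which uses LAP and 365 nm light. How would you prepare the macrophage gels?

Your cells must undergo both a change of identity and a physical ordeal, and you're free to choose which comes first. That choice can matter, because resistance to injury isn't fixed across a cell's development. The word "cytocompatible" only covers cells in the condition in which they were tested.

For you, the change is PMA differentiation and the ordeal is encapsulation. THP-1 macrophages lifted from plastic can die in gels that monocytes find hospitable. Free radicals are the leading suspect, with detachment and adhesion ligands also possible. With few living macrophages overhead, you might underestimate their influence on closure, or mistake a response to dead-cell contents for macrophage signalling.

I would therefore embed monocytes and differentiate them where they sit. Mix untreated cells into precursor at 5 million per mL, cast thin 20–40 µL gels with 2 mM LAP, and illuminate at 10 mW/cm² for two minutes. Give each gel 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours, away from the fibroblasts. Wash at least twice before moving it into PMA-free coculture.

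Experience elsewhere is mixed, so check this with your recipe. Set aside gels for live/dead imaging on days 1, 3 and 7, and digest about four together in 1 mL of 300 U/mL collagenase for flow cytometry. Their CD11b and CD68 should resemble those of macrophages made on plastic.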